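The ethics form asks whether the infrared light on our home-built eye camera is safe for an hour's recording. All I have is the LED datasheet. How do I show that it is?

Show that exposure at the eye falls below the limits in IEC 62471, the lamp and LED safety standard. The datasheet is usually enough for a worst-case calculation.

1. Find the wavelength and maximum radiant intensity (mW/sr), scaled to the highest current your circuit can deliver.
2. Divide intensity by the square of the closest eye distance in centimetres, and sum across LEDs. For example, 20 mW/sr at 5 cm gives 0.8 mW/cm².
3. Compare this with the cornea and lens limit of 10 mW/cm² for exposures over 1,000 seconds. I'd aim for 1 mW/cm² or less.
4. Check the retinal limit for weak visual stimuli. Estimate radiance as intensity (W/sr) divided by emitting area (m²), and compare it with 6,000/α W/m²/sr. Here α is source diameter divided by distance, bounded between 0.011 and 0.1 radians. Omitting the spectral weighting is conservative.

If either margin is slim, you've added focusing optics, or the LED sits within a couple of centimetres of the eye, ask your optical safety officer to measure it with a calibrated meter. Lowering the current or moving the LED back buys more margin.

Attach the calculation and datasheet to the form, and explain how the hardware limits current, since invisible light won't make anyone look away if a pulsed LED sticks on.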